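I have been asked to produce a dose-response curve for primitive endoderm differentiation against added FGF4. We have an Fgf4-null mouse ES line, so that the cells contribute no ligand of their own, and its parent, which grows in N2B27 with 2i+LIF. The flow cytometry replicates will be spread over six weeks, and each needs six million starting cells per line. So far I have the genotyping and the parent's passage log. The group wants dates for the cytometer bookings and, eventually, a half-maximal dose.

The curve depends on six weeks of steady cell supply, so I need to settle maintenance first. I could take the dates from the parent's log, but Fgf4-null cells can proliferate severely more slowly during prolonged culture in serum-free 2i+LIF. Having MEK inhibited already does not protect against this, for reasons nobody has established. My later replicates could be left without cells.

I will therefore keep the mutant on fibronectin in 2i+LIF plus 10% fetal bovine serum from the first day. PD0325901 stays at 1 µM, CHIR99021 at 3 µM and LIF at 10 ng/ml. The parental stock can stay as it is.

Serum brings signals that could blur the response to FGF4, so the cells for each replicate will go into serum-free 2i+LIF at least one day before induction. I will give the parental control the same serum exposure and withdrawal.

The bookings must come from the mutant's own counts, since it may lag even in serum. At each passage I will calculate F as cells harvested divided by cells seeded, and split no more thinly than 1:F. Over an interval t, doubling time is t × ln(2)/ln(F). For N cells after k passages, I must seed at least N/F^k. If F were 5, six million cells in two passages would require 240,000, plus a margin.

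I will freeze vials early and plot cumulative doublings for both lines all six weeks. If the mutant slows, I will compare sister wells with and without serum, ideally in a second clone too. This advice rests on one laboratory's experience in one background, so my plot has to establish the size and timing of any decline.

Using our recombinant FGF4 for maintenance would be a gamble, because growth rescue under MEK inhibition still needs testing. I will order serum today and confirm dates once I have counts.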